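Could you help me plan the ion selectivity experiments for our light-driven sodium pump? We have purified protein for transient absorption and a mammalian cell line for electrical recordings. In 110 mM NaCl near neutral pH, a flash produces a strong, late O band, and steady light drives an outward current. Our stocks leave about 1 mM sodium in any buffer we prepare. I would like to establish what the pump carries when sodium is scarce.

Most people would swap NaCl for KCl and assign whatever survives to leftover sodium or protons. That assumes potassium does nothing. KR2, however, pumps it weakly at around 100 mM, and it gives a small O signal that 1 mM sodium alone scarcely produces at neutral pH.

Your most valuable control is therefore a potassium-free buffer with the same leftover sodium.

1. Use N-methyl-D-glucamine (NMG) as the non-transported substitute.
2. Record spectra in 110 mM sodium, in 1 mM sodium with NMG, and in 1 mM sodium with potassium. Match pH and ionic strength, since a general salt effect has not been ruled out. Assign the third buffer's excess over the second to potassium, then see whether it grows with potassium at constant sodium.
3. Take these solutions to whole-cell voltage clamp, placing them on the intracellular side, which feeds an outward pump. If the currents are too small, add trafficking signals to both termini.
4. Fit two exponentials to the decay after the light goes off. Average their time constants by amplitude: τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Adding a substrate below saturation should increase the stationary current and reduce τ.
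5. Probe protons by changing internal pH from 6 to 9 at low sodium, with a known proton pump as a positive control. KR2's stationary current is insensitive to this. If external acid reduces current without slowing it, consider inactivation.
6. Set flash-induced currents beside spectra at the same sodium and pH. Weight each decay by its charge, Aτ, because a small, slow component can carry much of the total.

Do not read a vanished O band as proton pumping, since O amplitude can change while transport does not. Residual sodium may still matter at alkaline pH, and very high-affinity proton transport remains possible. This advice rests on KR2, and findings across laboratories are mixed, so verify each expectation on your protein.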